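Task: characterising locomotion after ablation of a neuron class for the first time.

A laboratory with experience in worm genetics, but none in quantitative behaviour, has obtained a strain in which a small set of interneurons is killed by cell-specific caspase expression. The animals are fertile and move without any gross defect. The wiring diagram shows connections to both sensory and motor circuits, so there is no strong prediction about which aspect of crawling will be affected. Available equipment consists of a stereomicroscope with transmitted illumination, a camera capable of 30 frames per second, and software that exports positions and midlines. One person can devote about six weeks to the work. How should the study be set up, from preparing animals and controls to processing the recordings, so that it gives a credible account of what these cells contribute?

Run a broad, blinded comparison, then confirm the main differences in a fresh experiment. Allow one week for piloting, two for screening, one for analysis and two for confirmation.

- Verify cell loss with a fluorescent marker. Compare the outcrossed strain with a marker-matched control and, ideally, an independent ablation line.
- Pick L4s the day before and keep them at 20 °C. Transfer adults through an unseeded plate to remove bacteria, then onto equally dried, unseeded assay plates.
- Allow five minutes to settle, then film for ten at 30 frames per second, with at least 100 pixels along the body. Aim for 30 animals per genotype over at least three days, interleaving genotypes.
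- Check midlines and head assignment against the videos, and compare missing frames between genotypes, since trackers often lose deep turns.
- Extract forward and reverse speed, reversal rate and duration, omega turns, pauses, bend amplitude and frequency, and body length.
- Split forward bending into undulation and turning, since opposite changes can cancel in the total. Run principal component analysis on control midline angles and rebuild every animal's postures from the first two components (undulation), leaving the remainder (turning). Compare the summed absolute angles of each.
- Treat each animal, or each shared plate, as one replicate, include day in the model, and report effect sizes with false discovery correction.

If spontaneous crawling is normal, test touch responses and behaviour on food, since many interneurons matter only in context. If a phenotype repeats, acute silencing is the best follow-up for separating ongoing function from developmental effects.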